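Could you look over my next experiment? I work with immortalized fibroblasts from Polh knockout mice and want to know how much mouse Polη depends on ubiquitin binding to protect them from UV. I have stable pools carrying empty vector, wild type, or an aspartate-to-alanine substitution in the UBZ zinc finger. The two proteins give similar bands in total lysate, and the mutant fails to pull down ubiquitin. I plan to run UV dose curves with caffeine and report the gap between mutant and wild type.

Add a construct that has no UBZ at all before running those curves. In human Polη, UBZ point mutants can accumulate poorly on chromatin and rescue much worse than a nuclear-targeted truncation lacking the domain. Your gap could therefore include harm done by the altered finger, which neither the lysate blot nor the pull-down would reveal.

1. Align the mouse and human proteins, truncate at the equivalent of human residue 511, and add a C-terminal nuclear localization signal to replace the native one. Confirm that the fragment folds and retains polymerase activity.

2. Make a full-length control with only the last PCNA-binding box, PIP2, mutated, because the truncation loses that too. It should rescue roughly normally.

3. Check whether PCNA binding masks a UBZ contribution. Locate the counterparts of human PIP1, PIP3 and PIP2, near 443, 483 and 707, and change their conserved hydrophobic residues to alanine. If the truncation mutated in PIP1 and PIP3 rescues worse than the full-length triple mutant, that supports a role for the UBZ.

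4. Fractionate every pool, with and without UV. Extract with mild detergent, digest the pellet with micrococcal nuclease, and blot whole-cell, soluble, chromatin and insoluble samples. Foci cannot replace this, since Polη can reach chromatin without forming them.

5. At comparable expression, find each pool's D37, the dose leaving 37% survival. Use these doses to calculate rescue lost as (wild type − construct)/(wild type − vector).

If your substitution is scarce on chromatin and protects less than the truncation, its extra defect cannot be assigned to ubiquitin binding, which both lack. Report the truncation's loss relative to the PIP2 control. If both designs agree and load normally, your original reading is better supported.

The estimate remains approximate because the tail also carries RAD18-binding, REV1-binding and regulatory sites. The evidence comes from ectopic human protein, so let these controls tell you whether mouse Polη behaves alike.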